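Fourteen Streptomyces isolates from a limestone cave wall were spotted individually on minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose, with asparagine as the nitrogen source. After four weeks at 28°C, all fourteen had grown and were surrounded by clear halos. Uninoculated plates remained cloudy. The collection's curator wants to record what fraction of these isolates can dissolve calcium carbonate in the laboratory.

A halo appears when a strain can dissolve carbonate and the medium lets it do so. Glucose can suppress that activity in cave Streptomyces on minimal agar, so negatives from such plates need testing without sugar. Whether this affects a count follows from sorting the isolates.

Among N isolates, let B clear both with and without glucose, G clear only with it, and S clear only without it. Paired plates would give a positive fraction of (B + G + S)/N, whereas glucose plates alone give (B + G)/N. The shortfall is S/N. Every member of S is negative on glucose, so S cannot exceed N − (B + G).

Here every isolate made a halo. Thus N = 14 and B + G = 14, which forces S to be zero. No dissolver has been hidden, and a sugar-free plate could not raise the count.

The curator should simply divide positives by isolates tested and record 14/14, or 100%, naming the medium and incubation conditions. This establishes laboratory capacity, without showing that dissolution occurs on the cave wall.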